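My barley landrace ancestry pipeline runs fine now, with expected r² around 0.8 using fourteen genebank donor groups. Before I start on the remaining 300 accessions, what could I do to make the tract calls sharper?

An expected r² of 0.8 is already good, and I'd be comfortable running the other 300. Some boundary uncertainty is unavoidable, especially where sources share haplotypes. I'd allow a day or two for tuning, then freeze the settings.

The likeliest gain is in the donors. Genebank labels often match genetic groups imperfectly, so use PCA and identity by state to remove duplicates and reassign mislabelled accessions. Then see which ancestry has the least certain calls and add donors close to it, aiming for roughly 20 to 30 distinct accessions per group. More donors for an already well matched source will do little.

Next, check that you're using a real genetic map on the same assembly as your SNPs, such as MorexV3. Barley has huge pericentromeric regions with almost no recombination, so a constant rate puts switches in the wrong places. Boundaries there will stay physically broad whatever you do. Denser genotyping is worth paying for only if typical tracts contain just a few dozen markers, and you should avoid LD pruning, which discards haplotype information.

Because barley selfs, flag accessions with more than about 5% heterozygosity, which may be seed mixtures or recent outcrosses. Treat the inbred ones as single haplotypes if your software allows it. For final calls, a posterior threshold of 0.9 with the rest left unassigned gives cleaner tracts, although dosages are better for association tests. Avoid dating from those filtered tracts, since the gaps distort their lengths.

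To judge any change, simulate about 20 mosaics from donors held out of the panel and compare true accuracy and boundary error. Expected r² reflects the model's own confidence, so it can rise without the calls improving. If you gain only 0.01 or 0.02, keep what you have. Include five to ten finished accessions in each new batch so you can spot any shift in the calls.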